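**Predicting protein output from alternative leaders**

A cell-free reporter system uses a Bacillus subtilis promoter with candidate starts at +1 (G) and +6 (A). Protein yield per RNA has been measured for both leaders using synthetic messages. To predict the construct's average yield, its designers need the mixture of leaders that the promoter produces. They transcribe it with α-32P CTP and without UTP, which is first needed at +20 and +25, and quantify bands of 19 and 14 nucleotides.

The predicted yield per RNA is fY₁ + (1 − f)Y₆, where f is the +1 fraction and each Y is a leader's measured yield. Taking f straight from the bands could give weight to a leader that is never made. Polymerase starting at +6 can leak past +20 and halt at +25, also producing a 19-mer.

Determine f by tracing the 5′ ends. Run an otherwise identical reaction with γ-32P ATP as the only label, without phosphatase, alongside an inactive-enzyme control for kinase activity. Only +6 transcripts should be visible, so their long-to-short ratio, r, measures read-through.

In the original lane, let S be the short band's signal per labeled phosphate and L the long band's total signal. The +6 amount is D = S(1 + r). The +1 amount is U = (L − rSn)/m, with n labeled phosphates in the read-through RNA and m in the +1 RNA. Use f = U/(U + D) if turnover is similar and later read-through is negligible.

Without the end-label data, calculate the yield at both f = 0 and the apparent f, and report that interval. The more the leaders differ in yield, the more the correction matters.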